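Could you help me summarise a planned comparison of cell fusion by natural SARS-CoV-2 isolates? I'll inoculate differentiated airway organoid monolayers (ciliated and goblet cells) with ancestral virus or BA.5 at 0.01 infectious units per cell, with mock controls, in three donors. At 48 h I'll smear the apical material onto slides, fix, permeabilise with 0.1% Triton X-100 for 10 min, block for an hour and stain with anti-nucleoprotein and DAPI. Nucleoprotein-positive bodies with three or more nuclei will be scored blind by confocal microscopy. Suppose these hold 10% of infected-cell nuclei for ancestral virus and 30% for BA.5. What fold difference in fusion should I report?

Dividing 30% by 10% gives three, but I need to know whether the objects counted are fused cells, and whether they represent the culture.

Apical material from an epithelium with goblet cells contains mucus and extruded, damaged cells. Infected ciliated cells are shed into that mucus, and smearing can press them together. Three adjacent infected cells would then appear as one nucleoprotein-positive body with three nuclei. Neither stain marks cell boundaries, so confocal sectioning cannot reliably distinguish tightly packed cells from shared cytoplasm. Triton and blocking will not disperse fixed clumps, and blind scoring will not correct the misclassification. Mock cultures help little because they shed less and have no nucleoprotein-positive cells.

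Could this be large enough to matter? If an extra fifth of BA.5-infected nuclei lay in clumps, that would explain the entire difference. This seems quite plausible in concentrated shed material. After 48 h from a low inoculum, a faster-spreading isolate could yield many more infected, detached cells, and hence more infected neighbours, without any greater tendency to fuse.

I also notice that the smear leaves the attached epithelium behind. If syncytia detach more readily than single cells, or the isolates differ in shedding, even correctly identified syncytia would give a biased fraction. Expressing counts per infected nucleus does not fix that selection.

I would not report a fold difference in fusion from these data. I would say that the fraction of infected-cell nuclei in multinuclear bodies in apical smears was threefold higher for BA.5, at 30% versus 10%, with aggregates and syncytia unresolved. BA.5 may truly fuse more, but to establish that I would fix intact monolayers, add a boundary stain such as E-cadherin or ZO-1 with phalloidin, and count nuclei sharing continuous cytoplasm in z-stacks. I would compare similar levels of infection within each donor and score shed material separately with a membrane marker.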